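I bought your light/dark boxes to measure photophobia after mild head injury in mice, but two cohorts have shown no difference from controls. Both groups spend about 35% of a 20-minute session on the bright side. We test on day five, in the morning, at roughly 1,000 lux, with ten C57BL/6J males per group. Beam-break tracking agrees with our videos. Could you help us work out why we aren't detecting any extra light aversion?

Most likely, any light aversion has faded by day five, as it can after a mild injury. Try days one to three, with about 15 mice per group.

Exploration may also mask it, so give two sessions before injury, compare each mouse with its baseline, and check your existing data in five-minute bins. Your tracking is sound, and 35% leaves room for a decrease.

To check sensitivity, test uninjured mice 30 minutes after CGRP (0.1 mg/kg intraperitoneally) or vehicle. If CGRP has no effect, try brighter, cool lighting, since C57BL/6J mice can need much more than 1,000 lux. If it works but early testing shows nothing, try unmasking sensitization with low-dose nitroglycerin (0.1 mg/kg) in both groups, or use repeated impacts. An open-field test will help exclude anxiety.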